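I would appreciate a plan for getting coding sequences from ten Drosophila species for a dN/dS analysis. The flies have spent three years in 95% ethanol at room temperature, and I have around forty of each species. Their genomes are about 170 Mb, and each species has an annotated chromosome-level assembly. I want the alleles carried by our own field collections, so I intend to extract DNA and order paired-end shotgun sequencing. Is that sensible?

Yes, go ahead with DNA. Shotgun sequencing becomes a poor route to genes when genomes are large and unsequenced, because most reads land in noncoding regions and exons end up on separate contigs. In that situation it pays to try RNA from the preserved specimens. Your flies have compact genomes with annotated references, so coverage is cheap and the exon positions are already known.

Keep vouchers, let the ethanol evaporate from the flies you will use, and extract each individually with a kit suited to small samples. Measure yield and fragment length, and reduce shearing if the DNA is already short. Prepare low-input libraries and aim for about 30-fold coverage, which is roughly 5 Gb per fly, with some extra for duplicates and microbial reads.

Trim adapters, map each sample to its own species' assembly, and call variants. Mask poorly covered sites so that reference bases do not pass for your alleles. Then extract the annotated coding sequences, align single-copy orthologs by codon, inspect any frameshifts or internal stops, and fit your dN/dS models.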